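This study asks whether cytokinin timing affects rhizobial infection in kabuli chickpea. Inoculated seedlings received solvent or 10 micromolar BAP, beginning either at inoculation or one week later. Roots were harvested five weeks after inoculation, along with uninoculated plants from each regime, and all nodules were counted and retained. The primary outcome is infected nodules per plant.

Infection is conventionally scored by a pink interior, but mature BAP-induced chickpea pseudonodules can show both pinkness and peripheral vasculature without rhizobia, inflating treated counts. We will therefore section a random sample from every plant, pink structures included, and stain with 0.05% toluidine blue at pH 4.4. Only structures containing large central cells with dark purple contents will qualify. Each plant's total will be multiplied by its own infected fraction. Because evidence for this colouring is limited, we will check our scoring against uninoculated BAP plants and inoculated solvent plants.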